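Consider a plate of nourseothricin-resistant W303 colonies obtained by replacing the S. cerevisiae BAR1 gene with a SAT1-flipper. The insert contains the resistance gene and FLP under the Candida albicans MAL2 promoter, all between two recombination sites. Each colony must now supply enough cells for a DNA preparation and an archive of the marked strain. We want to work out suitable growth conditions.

The first instinct is to inoculate selective broth, on the assumption that resistant cells always have resistant descendants. Follow how these colonies arise, and that assumption fails.

Each starts from a cell that gained both SAT1 and the enzyme that removes it. In S. cerevisiae, glucose does not reliably shut off this MAL2 promoter, so some descendants can excise the cassette. Without the drug they keep multiplying, which means that a marked archive needs continued selection.

Selection can be applied in liquid or on agar, and here observation must decide. These strains grow poorly in nourseothricin broth, yet propagate on nourseothricin plates. Continual production of sensitive cells is a likely explanation, though an untested one.

That leaves selective agar, with area taking the place of culture volume. Use YPD plates with 10 or 75 µg/mL nourseothricin, checking that the parent cannot grow. Grow 2 × 2 cm patches from purified colonies for one to two days at 28–30 °C, and harvest by scraping. To check the harvest, plate equal volumes and calculate retention = colonies with drug ÷ colonies without drug.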